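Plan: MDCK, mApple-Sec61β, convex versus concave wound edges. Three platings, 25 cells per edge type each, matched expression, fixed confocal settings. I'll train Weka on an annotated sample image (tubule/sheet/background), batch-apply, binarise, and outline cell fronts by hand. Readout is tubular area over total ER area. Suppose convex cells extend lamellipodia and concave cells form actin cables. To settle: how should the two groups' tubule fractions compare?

I start with what each cell front is doing. A lamellipodium creates a thin, advancing region, and ER extends into the space behind it mainly as tubules drawn along microtubules. A front bounded by a contractile actin cable spreads little, so I expect its ER to stay compact and more sheet-like.

My main worry is that Weka classifies appearance, and overlapping tubules in a thicker concave front could be scored as sheet. Could that create the whole difference? The two fronts would need essentially the same ER, with crowding hiding a substantial share of the concave tubules. Confocal resolution is roughly 250 nm laterally, and peripheral network spacing is often around a micrometre, so open networks should be distinguishable from dense regions. I could see this exaggerating the gap, but hardly reversing it. I would make sure the training annotations cover both kinds of front, and remember that my sheet class includes unresolved tubular clusters.

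I also wonder about the hand outlines, since reaching further towards the nucleus collects more sheets. That would matter if I systematically drew deeper regions in one group, which a fixed rule for depth prevents. Including empty lamellipodium does no harm, because my denominator is ER area.

I therefore expect a higher tubule fraction at convex edges, and a lower fraction with more sheet-like ER at concave edges. The plan should resolve that direction, although I cannot predict the size of the difference from these details.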